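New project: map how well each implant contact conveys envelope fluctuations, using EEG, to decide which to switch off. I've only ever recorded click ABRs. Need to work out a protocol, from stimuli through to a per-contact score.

I'd use the 40 Hz electrically evoked auditory steady-state response, because it requires phase locking to the envelope. The main hurdle is that implant artifact shares the response frequency.

1. Get a research interface with triggers and a DC-coupled amplifier sampling at 16 kHz or more.
2. Stimulate single contacts at 500 pps, leaving room between artifacts (900 pps needs far faster sampling, such as 262 kHz). Measure threshold and comfort levels, modulate between them, and balance loudness across contacts.
3. Record five minutes per contact with the listener awake, using Cz against the contralateral mastoid. Lower your ABR high-pass to about 1 Hz, applied offline, and allow two sessions.
4. Interpolate across each pulse artifact before filtering, cut epochs containing whole modulation cycles, and detect responses with Hotelling's T-squared.
5. On several contacts in every participant, also test 35 and 45 Hz. The phase slope should imply a latency of roughly 30 to 50 ms, whereas artifact gives nearly zero.
6. Score each contact as noise-corrected amplitude relative to that person's array median, and retest the lowest.

Pilot three contacts first. Testing four or five modulation depths is slow enough to reserve for suspects. Take the shallowest significant depth as an upper bound on encoding threshold, since amplitude grows too little with depth to extrapolate. If artifact persists, lower the pulse rate or mark the contact unmeasurable. The cortical change response to modulation onset is only a coarse check, as it usually disappears below full depth even when modulation is encoded.

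An absent response doesn't prove absent encoding, and benefit from deactivation isn't established, so drop only a few nonadjacent contacts and compare speech scores with the original map after a month.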